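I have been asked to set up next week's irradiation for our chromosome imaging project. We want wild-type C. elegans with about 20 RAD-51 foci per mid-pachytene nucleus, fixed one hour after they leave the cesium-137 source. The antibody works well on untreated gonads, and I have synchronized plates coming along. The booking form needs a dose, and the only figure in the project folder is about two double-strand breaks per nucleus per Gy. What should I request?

My target is in foci, but the folder's figure is in breaks. Dividing 20 by two would give 10 Gy, where I should expect only about 12 foci, including endogenous ones. At one hour, these nuclei gain roughly 0.7 foci per Gy, a third of the predicted break yield. The reason is unresolved, so I won't call my counts breaks.

I need the line based on visible foci: dose ≈ (target − 5) / 0.7. That gives about 21 Gy, within its useful range of 10 to 30 Gy.

The line comes from one laboratory, and results elsewhere are mixed, so I must check it here. I'll book 0, 10, 20, 30 and 45 Gy for adults 22 to 24 hours past L4. I'll score at least six gonads per dose across two biological replicates, using deconvolved stacks with 0.2 micrometer steps and skipping apoptotic nuclei. Then I'll interpolate and confirm on fresh worms.

I'd like to finish at 30 Gy or less, because by 60 Gy foci lose their normal bias toward chromosome arms.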